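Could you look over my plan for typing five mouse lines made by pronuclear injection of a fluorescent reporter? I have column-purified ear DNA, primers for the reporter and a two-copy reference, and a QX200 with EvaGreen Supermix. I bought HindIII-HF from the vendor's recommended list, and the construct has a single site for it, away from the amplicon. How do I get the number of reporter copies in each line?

Most people add the enzyme to the mix and trust it to cut during setup, but HindIII-HF can leave DNA largely intact in this supermix at room temperature. Injected constructs often integrate in tandem, and an intact array occupies one droplet, so your high-copy lines could look deceptively modest.

Check that the enzyme also spares the reference amplicon, and then test it before typing anything.

1. Put about 140 ng of mouse DNA and 5.5 U of enzyme into each of two 22 µL reactions in 1× supermix.
2. Hold one at room temperature and one at 37 °C for 15 minutes.
3. Run both on agarose alongside untreated DNA and a conventional digest in the supplied buffer.
4. Use whichever treatment smears like the conventional digest before making droplets. Expect to need 37 °C. If both fail, predigest and dilute into the mix.

The evidence for this temperature effect is narrow, so let your gel decide. Confirm that warming adds no positives to blanks and that one line gives the same answer when predigested. Then report twice the reporter-to-reference concentration ratio.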